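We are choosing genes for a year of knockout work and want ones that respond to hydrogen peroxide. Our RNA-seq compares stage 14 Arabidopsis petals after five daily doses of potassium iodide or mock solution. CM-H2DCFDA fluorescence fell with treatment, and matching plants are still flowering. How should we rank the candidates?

Stain for superoxide alongside peroxide before ranking anything. Repeated iodide raises the superoxide signal in mature petals, so your genes may be responding to either change.

Divide sibling petals from both groups between dihydroethidium and CM-H2DCFDA. Expect treated petals to be brighter with dihydroethidium, and fix that gain on them. Compare each background-corrected signal with mock. Other labs report mixed outcomes, so let your own staining decide. If superoxide rises, label the genes iodide-responsive and prioritize those with independent evidence of regulation by peroxide.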